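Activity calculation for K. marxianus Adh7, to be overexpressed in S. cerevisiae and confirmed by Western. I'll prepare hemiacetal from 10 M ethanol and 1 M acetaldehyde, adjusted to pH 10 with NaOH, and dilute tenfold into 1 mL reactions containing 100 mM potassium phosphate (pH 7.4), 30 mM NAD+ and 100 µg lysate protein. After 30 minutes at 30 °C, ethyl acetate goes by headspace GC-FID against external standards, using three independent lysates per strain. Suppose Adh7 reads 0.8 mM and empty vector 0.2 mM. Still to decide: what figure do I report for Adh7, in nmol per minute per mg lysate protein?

The empty-vector lysate makes ethyl acetate too. S. cerevisiae has its own alcohol dehydrogenases, some of which can oxidise the hemiacetal, and the substrate mixture could contribute a little ester without any enzyme. Would that undermine the Adh7 figure? Both strains receive the same substrate, NAD+, buffer, protein load and incubation, so these contributions should be about equal in both. At 0.2 mM, the background is only a quarter of the Adh7 reading, and subtracting it leaves a clear signal. I don't need to separate its chemical and enzymatic parts to do that.

The net ethyl acetate is 0.8 − 0.2 = 0.6 mM, which is 600 nmol in a 1 mL reaction. Dividing by 30 minutes gives 20 nmol per minute, and dividing by 0.1 mg of protein gives 200 nmol per minute per mg. The tenfold substrate dilution does not enter the calculation, because the product concentration is measured in the final reaction.

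The uncorrected rates are about 267 for the Adh7 strain and 67 for empty vector, a fourfold difference. I'll show both, with the spread across the three independent lysates, and carry both errors into the subtraction.

The figure to report for Adh7 is 200 nmol ethyl acetate per minute per mg lysate protein, corrected for empty vector and averaged over 30 minutes at 30 °C.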